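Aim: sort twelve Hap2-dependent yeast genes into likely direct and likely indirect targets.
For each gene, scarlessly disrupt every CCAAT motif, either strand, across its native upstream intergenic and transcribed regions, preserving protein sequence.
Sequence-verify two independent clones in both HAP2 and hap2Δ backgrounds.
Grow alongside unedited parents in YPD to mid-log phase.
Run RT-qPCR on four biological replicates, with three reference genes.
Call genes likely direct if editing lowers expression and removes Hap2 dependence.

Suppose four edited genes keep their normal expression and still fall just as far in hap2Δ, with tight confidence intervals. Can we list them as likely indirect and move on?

The logic of deleting a motif comes from factors that need a particular sequence to bind, acting on genes whose control regions can be edited in full. If both hold here, a gene that ignores the edits but still responds to the deletion is probably hearing from Hap2 through something else.

Hap2 suits that logic well. It recognizes CCAAT with Hap3 and Hap5, and although the site can work in either orientation, you have covered both strands. Redundant copies could hide the effect of a single mutation, but you have removed them all, including those in the transcribed region. In a mammalian cell I would worry about a distant enhancer, whereas budding yeast activators generally work within several hundred bases of the promoter, so the whole upstream intergenic region is a reasonable boundary. Editing the native locus also keeps the chromatin context that a plasmid reporter might lose.

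The medium deserves a thought, because Hap-dependent activation is usually strongest during respiration, and glucose keeps Hap4 low. Had these genes barely responded to hap2Δ in YPD, an absent editing effect would tell you little. But they do fall, and by the same amount after editing, so the dependence you want to explain is operating in your cultures. Tight intervals make a substantial hidden contribution from the motifs unlikely, while two verified clones and three reference genes guard against a strain oddity or a shifting normalizer.

What remains is that the complex could bind an imperfect motif or be recruited by another protein. Those are real possibilities, and they are why the word "likely" belongs in your label. A binding assay would add evidence, but occupancy would not prove regulation, nor would a missing signal exclude it. For a provisional sorting of twelve genes, that is considerable work to arrive at another qualified answer.

So yes, list the four as likely indirect targets in mid-log YPD and move on.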